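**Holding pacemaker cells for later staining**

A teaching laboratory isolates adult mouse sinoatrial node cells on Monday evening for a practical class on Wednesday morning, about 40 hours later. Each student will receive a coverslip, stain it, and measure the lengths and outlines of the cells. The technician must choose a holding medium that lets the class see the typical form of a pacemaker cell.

The medium should contain 20 µM (S)-nitro-blebbistatin, which conserves length and spindle fraction. Blebbistatin at roughly 6.5 µM conserves length with a modest loss of spindles. The traditional additive, 10 mM butanedione monoxime, stops contraction yet allows the shortening and rounding seen in untreated cultures. A few cells escape, so selected examples mislead.

Because findings differ among laboratories, verify the choice beforehand against untreated cells. Photograph random wide fields at 0 and 40 hours, measure midline lengths, and calculate 100 × elongated cells / all cells, rounded ones included.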